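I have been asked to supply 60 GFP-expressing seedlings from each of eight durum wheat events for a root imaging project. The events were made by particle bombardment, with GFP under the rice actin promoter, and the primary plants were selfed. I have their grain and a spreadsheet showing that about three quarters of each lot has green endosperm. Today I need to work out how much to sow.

The natural move is to pick 60 green grains per event, plus spares for germination. But that counts endosperms, and I have to deliver seedlings. The two normally inherit the same inserts without necessarily both expressing them, even from a constitutive promoter. In bombarded wheat, roughly a tenth of green grains give dark seedlings.

Sowing 67 would cover that average, but many events lose almost nothing and a few lose everything. The spreadsheet's 3:1 ratios cannot tell me which is which. I will keep all eight events and test each first.

I'll halve about 40 grains per event, including dark ones, score the endosperms and germinate the numbered embryo halves. If a green grains give green seedlings and b give dark ones, I need 60 × (a+b)/a green grains, plus the germination allowance. If a is zero, I change events.

The one-tenth figure has a narrow basis and may differ for mature durum, so my own counts take priority. Every seedling gets its roots checked for GFP before I hand it over.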